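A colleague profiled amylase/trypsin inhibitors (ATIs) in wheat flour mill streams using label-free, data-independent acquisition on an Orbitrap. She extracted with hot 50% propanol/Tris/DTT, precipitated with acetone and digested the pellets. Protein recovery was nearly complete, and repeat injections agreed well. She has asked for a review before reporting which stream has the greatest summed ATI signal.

Her sums are probably low, whatever the instrument. This preparation captures bulk protein while under-recovering the salt-soluble inhibitors 0.19, 0.53 and WASI, with no expected improvement for CM types. Mild extraction should yield more. She should extract 50 mg flour twice in 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, room temperature, 30 minutes each), then pool and vacuum-dry the supernatants for digestion. Because findings differ among laboratories, she should first compare individual ATIs in replicate preparations of contrasting streams made both ways.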